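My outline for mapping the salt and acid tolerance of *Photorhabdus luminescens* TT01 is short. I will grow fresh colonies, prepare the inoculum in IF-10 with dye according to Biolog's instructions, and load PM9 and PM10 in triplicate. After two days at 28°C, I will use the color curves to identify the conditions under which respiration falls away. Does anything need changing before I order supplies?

These are PM9 and PM10 plates in IF-10, a combination that works for *Photorhabdus* without supplements. The misleading negatives seen with this organism arise on nutrient-use plates in IF-0a, where it respires poorly and usable substrates can look unused. Whether that reflects inhibition or a missing nutrient, your cells will be assayed in a different medium that supports them. You have no need for modified M9 or a fluid comparison. Order the supplies, follow the standard procedure, and read the loss of color across the salt and pH series in the usual way.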